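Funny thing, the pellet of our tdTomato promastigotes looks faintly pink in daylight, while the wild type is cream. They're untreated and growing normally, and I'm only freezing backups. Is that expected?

Yes, that's expected. tdTomato absorbs green light strongly, with a peak near 554 nm, so when well-expressing cells are packed into a pellet there is enough protein to look pink in ordinary daylight. Cream is the normal colour for wild type, and the difference just tells you that the reporter is being made in good amounts.

Go ahead and freeze them as usual from a healthy log-phase culture. Note the passage number, any selection drug and the pellet colour in the freezer record, since the pink makes a handy rough check on expression when you grow a vial back up.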